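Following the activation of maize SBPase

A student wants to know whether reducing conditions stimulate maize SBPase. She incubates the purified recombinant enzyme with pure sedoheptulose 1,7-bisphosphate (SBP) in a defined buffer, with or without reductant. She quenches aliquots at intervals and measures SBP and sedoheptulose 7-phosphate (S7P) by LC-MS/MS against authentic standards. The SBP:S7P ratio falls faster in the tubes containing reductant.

The meaning of an SBP peak depends on what went into the sample. In maize and cassava leaves, a large part of the signal acquires no label from ¹³CO₂. It reflects either SBP held apart from photosynthesis or another leaf compound that the instrument cannot distinguish, and standards expose neither. Work on such extracts must establish the fraction that labels or show that its conclusions hold without SBP.

Here, the tubes contain purified enzyme and pure substrate. There are no compartments to hold a second pool and no leaf constituents to mimic the analyte. The calibrated amounts can therefore be used directly.

The student should plot S7P formed against time, fit the initial linear portion, and divide the slope by the amount of enzyme. A blank without enzyme accounts for background hydrolysis, and SBP lost should match S7P gained. She can then compare specific activities across replicate incubations at the same pH, magnesium concentration and starting substrate concentration. A higher initial rate with reductant supports the straightforward reading that reduction activates the enzyme.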